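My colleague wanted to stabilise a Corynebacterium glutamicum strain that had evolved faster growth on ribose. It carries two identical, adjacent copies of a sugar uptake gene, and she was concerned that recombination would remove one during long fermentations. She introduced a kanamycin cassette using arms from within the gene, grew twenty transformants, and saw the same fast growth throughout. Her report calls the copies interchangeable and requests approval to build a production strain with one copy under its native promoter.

I would hold the build. Her reasoning needs both knockouts to be among the twenty, yet a cassette that matches two copies can be recovered almost entirely in one. If the copy behind the junction supplies the growth advantage and was never hit, her design would discard the very arrangement she needs.

She should begin with the assembly, looking for an active gene that reads across the junction into the second copy without meeting a terminator. She should then measure transcript against the single-copy ancestor. Dosage explains about a doubling, whereas something like a hundredfold would cast doubt on interchangeability.

The decisive job is locating each cassette. A primer past the insertion site, paired with one anchored outside the duplication, reports on the first copy. Paired with a junction-spanning primer, it reports on the second. She must also verify that each clone remains duplicated. Internal primers that give an intact band and a disrupted band leave the position unknown.

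Her colonies may include siblings, so the count should use about a dozen from independent transformations. Zero hits among n such clones limits that copy's share, q, to 1 − 0.05^(1/n) with 95% confidence, about 22% for a dozen. Further picking is a poor remedy, since 95% confidence of recovery requires ln(0.05)/ln(1 − q) clones. That means 59 if the share is 5%, and no number suffices if it is zero.

Should one class be absent, she can try an arm anchored in sequence unique to that position, checking by PCR because success is not assured. Meanwhile she should compare promoterless, native-promoter and junction-plus-promoter reporters, watching for growth defects that would bias the signals. A stronger junction signal would argue for retaining that region, though necessity remains unproven without the knockout.

If she obtains both mutants and each grows fast on ribose, her proposal has the support it currently lacks.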